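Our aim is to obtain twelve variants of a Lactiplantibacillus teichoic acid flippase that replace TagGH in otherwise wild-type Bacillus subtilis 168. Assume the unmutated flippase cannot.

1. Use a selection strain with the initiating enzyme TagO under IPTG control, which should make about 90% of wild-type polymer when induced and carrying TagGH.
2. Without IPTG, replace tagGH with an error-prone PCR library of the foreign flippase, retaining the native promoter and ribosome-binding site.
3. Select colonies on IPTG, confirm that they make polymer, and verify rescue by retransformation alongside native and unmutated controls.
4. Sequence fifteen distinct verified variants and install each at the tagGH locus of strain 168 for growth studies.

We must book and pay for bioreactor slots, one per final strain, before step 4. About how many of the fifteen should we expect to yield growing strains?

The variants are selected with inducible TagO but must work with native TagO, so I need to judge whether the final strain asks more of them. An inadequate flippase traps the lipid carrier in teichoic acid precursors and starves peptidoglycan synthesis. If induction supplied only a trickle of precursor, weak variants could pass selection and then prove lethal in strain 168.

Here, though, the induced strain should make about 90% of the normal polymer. That sounds reassuring, but it applies to cells carrying TagGH, and I need to know how much margin a newly selected variant has. One round of mutagenesis on a flippase that fails is likely to yield mostly barely adequate versions. These would form colonies, make some polymer and rescue again on retransformation, so step 3 would pass them all.

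The extra burden in 168 is also unknown. Wall polymer may level off while initiation continues to rise, so a gap of a tenth in output could conceal a larger gap in precursor supply. Whatever a weak flippase cannot clear ties up carrier. Since all fifteen face the same change, three spares offer little protection.

There is thus a real risk that only a minority will grow, and I cannot give a dependable count. I would postpone payment and test all fifteen on plates with tagO under native control, building the strains with an inducible copy of tagGH and then withdrawing its inducer. The unmutated flippase should fail in that test. I would book one slot for each variant that keeps growing.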